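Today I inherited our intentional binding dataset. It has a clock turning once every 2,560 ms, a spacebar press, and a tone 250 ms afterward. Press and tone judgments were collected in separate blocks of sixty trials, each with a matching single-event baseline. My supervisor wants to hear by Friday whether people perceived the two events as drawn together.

What else would move both means inward? Reporting the wrong event 4% of the time would give about 10 ms each, and separate blocks don't rule that out. So I need every trial, untrimmed and timed from the press. For each person, I'll fix normal densities from the baselines, placing the tone's 250 ms later, and fit (1 − p)·f(requested) + p·f(other) across both judgments. I'll compare its AIC with null and causal-inference fits before calling anything perceptual. I'm deciding now to show results with and without people who favor the mixture.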